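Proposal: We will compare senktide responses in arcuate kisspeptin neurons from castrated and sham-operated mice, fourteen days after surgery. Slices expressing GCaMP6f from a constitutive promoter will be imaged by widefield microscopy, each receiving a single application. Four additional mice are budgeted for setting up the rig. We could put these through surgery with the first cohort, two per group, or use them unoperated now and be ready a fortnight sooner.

Review: Receptor desensitization is the usual objection to senktide experiments, but one application per slice leaves no carryover between doses.

The choice turns on whether untreated specimens can stand in for treated ones when an instrument is adjusted. A constitutive promoter helps to even out the supply of a sensor, but it has no control over how brightly each molecule shines in a resting cell. A treatment can change that.

Unoperated mice would lead you to turn the lamp well up. Castrated slices could then overrun the detector during senktide, and their truncated peaks would shrink, or even reverse, the difference you hope to measure. No analysis would recover them.

Take the first option. After gonadectomy, resting fluorescence in these cells can be several times higher, although indicator protein looks similar and baseline events are no more frequent. The explanation is unproven, and the direction is more certain than the size, so you need to see both kinds of tissue on your own rig.

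Challenge slices from all four mice with your top senktide concentration. Look for a setting that leaves castrated peaks unsaturated without losing sham signals in noise. Failing that, vary only the illumination until baselines match, initially keeping the 90th percentile of pixel values under roughly 30% of full scale. Measure the power at each setting, and verify that bleaching is comparable between groups.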